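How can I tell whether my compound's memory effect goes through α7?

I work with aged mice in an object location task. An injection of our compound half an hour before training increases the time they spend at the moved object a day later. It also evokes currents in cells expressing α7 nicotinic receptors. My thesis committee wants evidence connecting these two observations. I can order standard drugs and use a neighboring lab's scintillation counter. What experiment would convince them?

Most people would inject methyllycaconitine (MLA) and rule out α7 if the memory benefit remained. The trouble is that even 10 mg/kg may leave more than 80% of mouse brain α7 receptors unoccupied, while some agonists improve memory using well under 20%. Blockade by MLA would tell you something, but failure to block would not, and extra mice cannot repair that.

Pick your blocker by how much of the brain's α7 it demonstrably occupies. I would try the silent agonist NS-6740, which desensitizes the receptor with hardly any channel opening. Expect something near 98% at 10 mg/kg subcutaneously, enough to raise the required agonist concentration about fiftyfold under simple competition.

Begin in your cells by making sure it inhibits the currents your compound evokes. Check any other targets your compound has, bearing in mind that NS-6740 inhibits 5-HT3A in the micromolar range.

Next comes the essential part, which uses that counter. The low MLA estimate has scant support and results are mixed across labs, so find out what happens in your aged mice. Allow about four extra animals for vehicle and for each blocker dose, using the same route and delay as for behavior. Homogenize the forebrain, add 0.5–1 nM tritiated A-585539, hold at 4°C for five minutes, and filter. Subtract counts from parallel tubes containing excess MLA to get specific binding. Your percent occupancy is 100 × (1 − treated/vehicle). Try several incubation lengths, since blocker coming off the receptor makes occupancy look too low.

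Now inject a nearly saturating dose 40 minutes before training, and give a low but reliable dose of your compound ten minutes afterward. Include controls showing that the blocker alone affects neither memory nor exploration, and that it defeats a known α7 agonist with this timing.

If your effect disappears, you have evidence for α7. If it survives confirmed blockade, α7 channel activation is probably unnecessary. Knockouts can address other α7 signaling that NS-6740 might leave intact.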